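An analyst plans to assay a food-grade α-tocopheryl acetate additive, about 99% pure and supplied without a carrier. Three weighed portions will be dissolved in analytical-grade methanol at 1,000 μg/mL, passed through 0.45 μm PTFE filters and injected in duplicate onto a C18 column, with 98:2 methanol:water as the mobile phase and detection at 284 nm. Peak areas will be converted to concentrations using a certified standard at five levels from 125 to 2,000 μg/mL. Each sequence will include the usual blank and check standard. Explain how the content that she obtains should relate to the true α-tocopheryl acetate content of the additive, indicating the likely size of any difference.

α-Tocopheryl acetate dissolves in methanol at this concentration, and its esterified phenol makes it resistant to oxidation during preparation. There is no carrier from which it must be extracted, and loss to a PTFE filter from methanol should be negligible. The solutions will contain about 990 μg/mL of the ester, well within the calibration range, and the certified standard is the same compound with the same detector response.

Could something elute with the ester and inflate its peak? To add even 1%, it would need both the same retention time and an absorbance equivalent to about 10 μg/mL of the ester. Traces in analytical-grade methanol are very unlikely to supply that at 284 nm, and any solvent contribution would also appear in the standards and the blank. The additive itself contains only about 1% of other material, mostly related compounds with broadly comparable absorbance. Free α-tocopherol absorbs more strongly, but elutes before the acetate on C18. Any remaining overlap would probably add a few tenths of a percent at most, which is within the ordinary uncertainty of the assay.

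That uncertainty comes from weighing, making up to volume, injection, the calibration fit and the certified value of the standard. As rough estimates, duplicate injections should agree within about 0.5%, and separate portions should have a relative standard deviation of 0.5–1%. Averaging three portions reduces the preparation scatter, although the calibration error is common to them all.

Her result should therefore match the true content within roughly 1–2 percentage points, with no appreciable bias in either direction. For an additive that is 99% pure, she will most likely obtain about 98–100%.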